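This method is for comparing transcript and protein changes between treated and untreated microbial batch cultures seeded from overnight precultures. In anaerobic, ethanol-producing E. coli exposed to aromatic inhibitors that include aldehydes, sampling after one or two doublings makes some major responses look post-transcriptionally suppressed. Most genes agree, but transcripts for FrmA aldehyde detoxification and sulfur assimilation rise twofold or more while their proteins barely differ, being abundant in both conditions.

The control has probably inherited these proteins from its inoculum. Bacterial mRNA turns over in minutes, whereas most proteins are lost mainly by dilution, and one or two doublings leave 50–25% of the biomass inherited. The expression difference also reverses in stationary phase, when untreated cells express these genes more strongly than treated cells. For the detoxification genes, the probable reason is that untreated cultures by then hold more acetaldehyde than treated cultures, which have also inactivated added aldehydes. An overnight culture may not reach that state, however, and the proteins could instead follow their mRNA weakly or slowly whatever the inoculum.

In such cultures, sample again once growth has diluted the inoculum more than fivefold, or beyond about 2.3 doublings. RNA and protein changes agree better overall by then, although some genes, including sulfur assimilation genes, remain discordant. Fivefold is not a sharp threshold, and the later sample may fall in a different growth phase. Examine protein abundance as well as ratios. Isobaric labeling compresses protein ratios, and one way to allow for this is to standardize RNA and protein log ratios separately.

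To test for inheritance, measure one or two discordant proteins in both inocula with a targeted assay. Then compare their RNA and protein after one or two doublings in cultures seeded from overnight precultures and from precultures kept in prolonged exponential growth. If the control overnight is rich in those proteins and exponential precultures close the gap, adopt those precultures.

With other strains, stressors or aerobic growth, take the cheap precautions of saving both inocula and adding a later sample, but run this check before rebuilding a preculture routine. Early sampling remains suitable for reading current transcript levels. Altered translation or turnover becomes a reasonable interpretation when inoculum levels, ratio compression and lag behind a recent transcript change cannot account for the gap.

By default, report an early mismatch as transcript induction without a detectable protein difference, state the number of doublings, and resample after more than fivefold growth before calling it post-transcriptional.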